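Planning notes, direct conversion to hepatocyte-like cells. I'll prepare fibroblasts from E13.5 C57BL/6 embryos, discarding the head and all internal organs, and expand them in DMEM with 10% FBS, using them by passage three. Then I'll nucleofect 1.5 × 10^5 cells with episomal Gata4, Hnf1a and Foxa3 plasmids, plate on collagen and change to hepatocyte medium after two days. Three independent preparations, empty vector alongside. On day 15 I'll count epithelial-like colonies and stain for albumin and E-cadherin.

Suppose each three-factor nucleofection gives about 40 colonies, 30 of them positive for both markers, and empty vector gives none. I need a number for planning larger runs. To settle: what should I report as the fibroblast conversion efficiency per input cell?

Let's put 30 double-positive colonies over 150,000 input cells, then ask whether those colonies really came from fibroblasts. Liver or other epithelial cells carried over from the dissection could grow in hepatocyte medium. However, we have removed the viscera and passaged the cells under conditions that favour fibroblasts. The empty-vector arm also shares the preparation, pulse, collagen and medium, and it gives no colonies.

Could that comparison fail to cancel the contamination? It could if the factors rescued rare epithelial cells that otherwise never form colonies. To shift our number much, though, those cells would have to supply a large share of the 30 in all three independent preparations while leaving no trace in any control. That is unlikely after this dissection.

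We also lose cells to nucleofection, and only some survivors receive all three plasmids. Those losses belong in a per-input figure, because we will incur them in larger runs too.

So we report 0.02%, or about one albumin- and E-cadherin-positive colony per 5,000 input fibroblasts at day 15. The 40 total colonies give 0.027%, but that describes morphology alone. For planning, we expect about 200 double-positive hepatocyte-like colonies per million cells, keeping nucleofection conditions and plating density the same.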